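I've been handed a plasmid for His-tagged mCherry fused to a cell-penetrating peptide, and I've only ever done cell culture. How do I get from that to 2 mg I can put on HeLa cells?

You'll express it in E. coli, purify it on nickel resin, then remove endotoxin and exchange the buffer. One litre should give 2 mg in about a week, and you can follow the pink colour throughout. First check the map for the antibiotic and a bacterial promoter. I'm assuming T7, while a CMV-only vector needs recloning. Borrow a protein lab's shaker and sonicator, and keep bacteria out of your tissue culture room.

- Transform BL21(DE3), plate on the antibiotic, and grow one colony overnight in 10 mL of selective LB.
- Dilute into 1 L of selective LB, split between two 2 L flasks. Shake at 37°C to an OD600 of 0.6, add 0.3 mM IPTG, and grow overnight at 18°C.
- Pellet and resuspend in 30 mL of 50 mM Tris pH 8, 500 mM NaCl and 20 mM imidazole with EDTA-free protease inhibitors. The salt reduces cationic peptides clinging to DNA.
- Sonicate on ice in pulses for five minutes total, then spin cold at 20,000 g for 30 minutes.
- Mix the supernatant with 2 mL of Ni-NTA for an hour and pour into a gravity column.
- Wash with 100 mL of cold buffer containing 0.1% Triton X-114 to reduce endotoxin, then 50 mL without detergent. Elute with 250 mM imidazole.
- Dialyse or desalt into PBS with 10% glycerol, raising the salt to 300 mM if it clouds. Filter through a low-binding 0.22 µm membrane, measure A280, and freeze aliquots at -80°C.

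Cationic peptide fusions can bind nickel poorly, possibly because the tag is masked. If much of the pink runs through, try mixing fresh lysate gently with 0.2% sarkosyl, a mild detergent, for 15 to 18 hours at room temperature before spinning. Include 0.2% in the elution buffer too, then dialyse thoroughly, since leftover detergent can damage cells and distort uptake.

Check the protein by SDS-PAGE, ideally with intact mass too, especially after a room temperature incubation, because protein that has lost its peptide is still pink. Boiling mCherry produces extra bands, so don't panic over those.

Start with 1 to 10 µM on cells for one to four hours, alongside plain mCherry. Wash with heparin to strip surface-bound protein and image live, since fixation can create false uptake. Puncta usually mean it's in endosomes.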